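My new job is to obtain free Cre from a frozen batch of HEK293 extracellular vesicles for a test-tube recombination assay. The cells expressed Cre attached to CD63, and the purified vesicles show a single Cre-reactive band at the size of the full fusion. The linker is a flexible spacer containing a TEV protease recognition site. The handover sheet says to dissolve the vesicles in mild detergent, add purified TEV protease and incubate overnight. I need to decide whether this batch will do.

An intact fusion in finished vesicles makes me pause. With a self-cleaving NS3 linker such as TimeSTAMP, it would be a reason to start over. Vesicles produced under asunaprevir release almost no cargo after washing and warming, and even a DnaB mini-intein makes no further progress after isolation. For an NS3 construct, I would grow a new batch without the drug.

That problem concerns a linker that has to cut itself inside a closed vesicle. Mine is simply a substrate for an enzyme that I add after dissolving the membrane. It should be intact at this stage, and digestion after purification is the right way to open it. I will follow the sheet.

1. I will thaw a small aliquot on ice and keep some as the starting sample.

2. I will solubilize the rest in the specified detergent, using a TEV-compatible buffer near pH 8 with 1 mM DTT and no cysteine protease inhibitors.

3. I will split it into two tubes, add the supplier's recommended amount of TEV protease to one, and add buffer to the other. A known TEV substrate in the same detergent will confirm that the enzyme works under these conditions.

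4. After an overnight incubation at 4 °C, I will blot equal shares for Cre. The fusion should fade as a band appears near 38 kDa, and free/(free + fusion) will estimate how far digestion has gone.

5. If much fusion remains, I will add more enzyme or allow more time, as with any tag removal.

6. I will scale up the working condition and run the recombination assay, with purified Cre in matching buffer as the positive control.

The starting blot gives me no reason to replace the batch or change the linker. The pilot digest and activity assay will tell me whether it contains enough usable Cre.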